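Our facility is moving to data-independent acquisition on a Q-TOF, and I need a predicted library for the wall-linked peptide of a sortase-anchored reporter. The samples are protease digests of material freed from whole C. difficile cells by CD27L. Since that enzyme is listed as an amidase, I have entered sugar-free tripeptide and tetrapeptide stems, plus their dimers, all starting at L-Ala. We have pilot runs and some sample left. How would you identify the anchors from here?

Expand the library to include stems beginning at D-Glu. Whole cells contain their own hydrolases, and CD27L's annotation may not predict its products, so L-Ala can be missing. Your current library could score a trimmed tetrapeptide confidently as a tripeptide, because they share a formula and many fragments.

1. Keep your entries, and add trimmed ones on the sorting-motif threonine. Use 301.127 Da for Glu with meso-diaminopimelate, 372.164 Da with a final Ala, and 358.149 Da with a final Gly. Include dimers with one or both stems trimmed, especially 673.292 Da.

2. Give the two 372.164 Da isomers distinguishing fragments. For the likelier, Glu-first form, enter losses of 129.043 Da (N-terminal Glu) and 89.048 Da (C-terminal Ala), plus y ions shifted by 243.122 Da. For the Ala-first form, enter losses of 71.037 and 200.080 Da.

3. Reinject with narrow isolation around that precursor. Related anchors may coelute, and wide windows can mix their fragments.

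4. Assign the cut only when several diagnostic ions agree and cannot come from the reporter's own residues. Until then, list alanine as provisionally C-terminal.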